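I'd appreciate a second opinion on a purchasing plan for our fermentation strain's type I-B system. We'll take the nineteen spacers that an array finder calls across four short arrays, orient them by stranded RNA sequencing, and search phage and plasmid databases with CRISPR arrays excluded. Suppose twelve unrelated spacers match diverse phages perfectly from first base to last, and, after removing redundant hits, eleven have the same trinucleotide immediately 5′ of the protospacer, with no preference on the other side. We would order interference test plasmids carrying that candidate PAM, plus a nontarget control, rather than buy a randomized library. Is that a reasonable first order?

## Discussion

The candidate PAM depends on where each spacer is judged to begin, so the array finder deserves the first look. Besides detecting arrays, it sets the repeat boundaries, and short arrays give it few copies to compare. If it left repeat bases attached to the spacers, the phage alignments should show recurring mismatches at one end. Twelve perfect, full-length matches argue strongly against that. The opposite error, absorbing a spacer base into the repeat, would shift the motif, but requires unrelated spacers to share that base throughout an array. That is unlikely across several arrays, especially with a full trinucleotide still conserved directly beside the matches.

RNA sequencing can also pick up antisense transcription, which could reverse the assigned orientation. However, a reversed type I array would put the apparent motif on the 3′ side. Here it lies on the expected 5′ side, with nothing opposite.

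The search could manufacture a consensus by retrieving other arrays, whose repeats would masquerade as PAMs, or by counting one phage lineage many times. Excluding arrays and removing redundant hits addresses both. Escape mutations in phages would tend to erode a motif, and agreement in eleven of twelve independent flanks is far beyond chance or ordinary composition bias.

Finally, natural spacers reflect acquisition preferences, which need not equal interference preferences. In type I systems, though, the dominant acquisition motif generally supports interference, which often tolerates additional variants. A randomized library would reveal that wider range, but it is unnecessary for finding one working PAM.

Yes, this is a reasonable first order, and the candidate is very likely to work if the system is active. Go ahead with the test plasmids and nontarget control as planned.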